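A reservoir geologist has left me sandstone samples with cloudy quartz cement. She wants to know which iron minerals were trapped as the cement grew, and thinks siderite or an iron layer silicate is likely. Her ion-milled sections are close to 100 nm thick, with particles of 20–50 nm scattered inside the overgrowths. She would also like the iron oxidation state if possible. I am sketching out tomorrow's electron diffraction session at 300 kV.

Most of the material along any path through these particles is quartz, even with a nanobeam. Gentle exposures would give me mainly its pattern, plus double diffraction at g(mineral) ± g(quartz), where g is a reciprocal lattice vector. Subtracting host spots cannot fix that. The key is to amorphize the quartz in place, since it gives way faster than siderite or greenalite.

That behavior is known informally from chert, without dose thresholds, so I need to sacrifice one particle to check this cement. Should it fade equally fast, my fallback is low-dose nanobeam work wherever particles span the section.

1. I will calibrate on untouched quartz at 4.26 and 3.34 Å and image the growth textures, which I cannot recover later.
2. I will measure valence now with a defocused probe, because a lattice can survive while its chemistry changes.
3. I will save the target's initial pattern.
4. I will irradiate the particle and all the quartz in the selected area, checking diffraction periodically. I can condense slowly from normal imaging intensity, stopping short of full focus.
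5. Once only sharp particle spots and a halo around 4 Å remain, I will stop and log flux multiplied by time to guide later particles.
6. Before tilting, I will compare patterns. Mineral spots should hold position, and double diffraction involving quartz should disappear. Fresh magnetite reflections at 2.97 and 2.53 Å would warn of breakdown.
7. I will orient and record, using a nanobeam for crowded particles, treating any crystalline quartz that rotates in, and blanking during pauses. Plates must be edge-on, with camera length and beamstop set to resolve 0.43 nm⁻¹.
8. I will index angles and spacings (d = 1/|g|) on several particles. Siderite gives 3.59, 2.79, 2.35 and 1.73 Å. Greenalite needs its roughly 23 Å superlattice, because its 7.2 Å basal spacing also fits related silicates.
9. I will confirm composition by X-ray spectroscopy, trusting silicon ratios only for particles spanning the section, since amorphized quartz still contributes silicon and oxygen.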